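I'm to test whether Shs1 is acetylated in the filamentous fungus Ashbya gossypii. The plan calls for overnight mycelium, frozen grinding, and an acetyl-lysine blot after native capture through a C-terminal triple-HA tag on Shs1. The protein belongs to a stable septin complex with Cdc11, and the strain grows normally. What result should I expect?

All my evidence would come from a protein with something added to it. Even a short extension brings charge and bulk that can make or break contacts. I remember the mutant yeast cell-cycle protein that eases defects in leaving mitosis, yet reportedly aggravates them once it has a detection tag. Nobody knows why.

Here the extension is HA, and I suspect a misleadingly faint band. In budding yeast, C-terminal GFP greatly lowers detectable Shs1 acetylation, and triple HA seems nearly to erase it while most cells look fine. Ashbya may differ, but I couldn't take a blank lane to mean that its Shs1 is unmodified.

Since the tag could suppress what I'm looking for, I'll keep Shs1 native and fish with Cdc11-GFP. I'll try a 7.5% gel, check separation by silver stain, and identify the band by mass spectrometry. Running the HA preparation alongside, with each signal divided by recovered Shs1, should show whether that strain is usable later.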